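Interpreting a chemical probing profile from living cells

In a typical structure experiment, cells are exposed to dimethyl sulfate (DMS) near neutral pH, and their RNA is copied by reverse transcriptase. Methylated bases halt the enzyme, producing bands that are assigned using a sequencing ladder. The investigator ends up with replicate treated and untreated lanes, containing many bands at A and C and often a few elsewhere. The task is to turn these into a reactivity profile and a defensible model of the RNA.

Although DMS chiefly reports on A and C, a reproducible stop at U deserves attention because it may mark pseudouridine. This isomer is read as U in sequencing but appears to be more susceptible to DMS. Automatic masking discards that information, whereas a purely structural reading may invent a fold. The evidence is sparse and laboratories report mixed results, so the assignment should be checked for each RNA.

Begin by recording all U and G stops that reproducibly exceed the control, and present them separately in the profile. Treat them as missing only in the folding restraints. Compare reactive uridines with catalogued modifications.

Next, test the candidates with the carbodiimide CMCT. About 30 micrograms of total RNA, never exposed to DMS, is incubated with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. It is precipitated and transferred to 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, for four hours at 37 °C. Alkali releases G and U adducts but leaves those on pseudouridine N3. Stops are mapped against a control without CMCT. General stopping at G and U suggests incomplete reversal, and strong natural stops cannot be scored.

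Positions detected by both reagents are probably accessible pseudouridines. Those detected only by CMCT are probably pseudouridines protected in the cell, and those detected only by DMS may be uridines in unusual environments. Silence demonstrates neither pairing nor absence of modification. Without CMCT data, report both modification and environment as possibilities.

An unmodified transcript offers another check when probed beside identically refolded cellular RNA, since only the latter retains pseudouridines. When comparing conditions, keep U and G bands and apply the conventional 1.5-fold cutoff, averaged over at least three experiments, without assuming direct contact.

This interpretation does not extend to unmodified transcripts or alkaline probing, and it is untested for mutational readouts.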